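A glance at the pairing rules suggests that a laboratory-made transfer RNA will read the codon it matches. Yet in cell-free protein synthesis, a natural transfer RNA can take that codon despite a mismatch, probably helped by its chemical modifications. Equal concentrations do not buy equal shares.

Software has its own version. Programs that grade assembled transcripts divide a fixed stock of sequencing reads among them, and an accurate sequence can score bottom because a longer one takes its reads. In both cases, performance depends on exactly who else is making a claim.

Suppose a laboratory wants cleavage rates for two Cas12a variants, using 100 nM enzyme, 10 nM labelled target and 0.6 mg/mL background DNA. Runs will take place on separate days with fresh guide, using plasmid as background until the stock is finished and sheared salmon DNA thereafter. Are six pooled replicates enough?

Pooling assumes that one rival can replace another, but rivals for a limited supply seldom claim it equally. Here the enzyme is the contested codon or stock of reads, and the target must win it from the background. If salmon DNA competes harder, later runs will read low, and a systematic difference will pass for daily scatter.

For Cas12a this is a suspicion. With Cas9, sheared genomic DNA at this dose inhibits far more than plasmid, for unresolved reasons. The wild-type fast phase is only slightly slower but covers about a fifth of the target, while variants with relaxed recognition of the PAM, the motif beside the target, show no detectable cutting.

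Before counting replicates, titrate each DNA separately at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL. Sample from seconds to two hours, and fit amplitude, the height of the curve, as well as rate. Then replicate within each background, at a dose where both variants give measurable product.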